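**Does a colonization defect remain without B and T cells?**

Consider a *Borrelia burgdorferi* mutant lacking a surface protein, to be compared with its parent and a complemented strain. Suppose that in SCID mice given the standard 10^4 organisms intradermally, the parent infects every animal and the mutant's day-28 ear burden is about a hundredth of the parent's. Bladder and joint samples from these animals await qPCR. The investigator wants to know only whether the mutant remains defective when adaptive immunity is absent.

The ordinary comparison at the standard dose answers this question. Dose becomes a concern when a mutant equals its parent in immunodeficient mice and the tie is taken to mean that the gene mainly counters adaptive immunity. For example, *B. burgdorferi* without DbpA and DbpB can draw level with its parent in SCID mice at roughly 10^4 organisms while lagging at roughly 10^3, though this has only anecdotal backing. A tie therefore calls for a pilot with a tenfold smaller inoculum.

Here the parent infects reliably and the mutant is already far lower in SCID mice. Masking conceals a difference, and this difference is in plain view. The standard dose has done what a pilot would be seeking, so the analysis proceeds normally.

1. Confirm from the records that the strains were given in equal numbers and had the same relevant plasmid content, since plasmid loss can itself reduce infectivity.
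2. Extract DNA from the remaining tissues, and express spirochete genome copies relative to a mouse reference gene.
3. Compare log burdens between mutant and parent for each tissue, treating the mouse as the experimental unit. Keep samples below the detection limit in the analysis as censored values.
4. Report each fold difference with its confidence interval.
5. Check that the complemented strain recovers toward the parent's level, which ties the defect to the missing gene.

The finding does not exclude an additional effect of adaptive immunity in normal mice. Measuring that would require both hosts at matched doses, but the investigator has not asked for it.

No further animals are needed for a lower dose. Keep 10^4, finish the tissue measurements, and conclude that the mutant's ear colonization defect persists without adaptive immunity.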